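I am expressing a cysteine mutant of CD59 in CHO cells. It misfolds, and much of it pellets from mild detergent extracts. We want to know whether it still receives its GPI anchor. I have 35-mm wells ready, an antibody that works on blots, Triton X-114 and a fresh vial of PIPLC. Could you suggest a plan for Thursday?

Denature before separating, because aggregates can stay aqueous and look unanchored, probably by burying their lipid.

Mix 120 µL of 2% Triton X-114 lysate with 120 µL of 6 M guanidine hydrochloride. After 45 minutes at room temperature, add 150 µL of 2% and 1,000 µL of 0.1% detergent, warm to 37°C and spin.

The remaining 0.5 M guanidine can still block PIPLC, so discard the aqueous layer and dilute the detergent layer twelvefold. Digest with and without enzyme, separate again and blot. Enzyme-dependent loss from detergent indicates an anchor.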